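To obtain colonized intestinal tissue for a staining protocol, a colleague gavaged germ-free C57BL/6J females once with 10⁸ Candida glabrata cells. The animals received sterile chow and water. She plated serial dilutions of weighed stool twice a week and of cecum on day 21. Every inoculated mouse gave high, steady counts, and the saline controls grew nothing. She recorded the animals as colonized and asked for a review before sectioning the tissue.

Her conclusion is sound, and she can start sectioning.

Extra caution is needed when this yeast has to persist among an intact bacterial community. In that setting, antibiotics disturb the competitors, while untreated mice may carry only around 10³ CFU/g in the cecum. Evidence that such carriage lasts three weeks is limited to one facility, and animals elsewhere can clear similar doses within days for reasons still unknown. Anyone using conventional mice should check locally with a plain-water pilot and undiluted plating.

Her mice were germ-free. They had no resident bacteria to preserve or to compete with the yeast, so abundant growth without antibiotics is unsurprising. Ordinary serial dilutions suit these burdens, and steady counts through day 21 cannot be explained by inoculum passing through. The negative controls give no sign of cross-contamination.

She should calculate CFU/g as usual, multiplying colonies by the dilution factor and homogenate volume, then dividing by the product of plated volume and sample mass in grams. This tissue needs no additional pilot or more sensitive plating.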